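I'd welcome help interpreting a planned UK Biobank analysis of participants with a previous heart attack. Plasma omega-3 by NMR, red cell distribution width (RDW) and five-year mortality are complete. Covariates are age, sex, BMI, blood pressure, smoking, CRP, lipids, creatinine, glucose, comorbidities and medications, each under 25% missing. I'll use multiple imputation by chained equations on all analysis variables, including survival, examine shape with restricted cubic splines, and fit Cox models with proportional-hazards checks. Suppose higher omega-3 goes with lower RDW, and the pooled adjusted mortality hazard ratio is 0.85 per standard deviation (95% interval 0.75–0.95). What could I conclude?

You could conclude that, among these heart attack survivors, higher plasma omega-3 is associated with lower RDW and with about 15% lower adjusted mortality hazard per standard deviation (interval 5–25%), provided the splines and proportional-hazards checks support a single ratio.

Imputation is unlikely to have created this pattern. Omega-3, RDW and deaths are all observed, only covariates are filled in, including survival preserves their relationship with outcome, and pooling carries the imputation uncertainty into the interval. Material bias would require missing values to differ substantially from what all the recorded variables predict, which nothing here suggests.

These are observational associations, so they don't establish that omega-3 prolongs life or acts through RDW.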